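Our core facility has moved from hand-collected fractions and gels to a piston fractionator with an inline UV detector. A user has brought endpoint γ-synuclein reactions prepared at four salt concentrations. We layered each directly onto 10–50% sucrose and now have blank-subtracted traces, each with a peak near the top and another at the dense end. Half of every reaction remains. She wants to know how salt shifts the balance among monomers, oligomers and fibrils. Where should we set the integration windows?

No choice of windows will split the deep peak reliably. Dense oligomers can travel as far as fibrils, and the detector adds their signals together. A shift between the two could therefore look like no salt effect at all.

Separate them before fractionating. Mix each leftover reaction without sonication, keep a portion, and centrifuge a known volume in its sucrose-free buffer for 30 minutes at 100,000g. Fibrils pellet while dense oligomers stay suspended. Use HPLC or densitometry, with aggregates fully dissolved, to obtain s, the ratio of supernatant to total concentration.

Layer the supernatant straight onto a gradient and run it for 4 hours at 113,000g. Set one window using fresh monomer, and call its share of the total protein area m. Everything deeper counts as oligomer. The fibril, monomer and oligomer fractions are 1 − s, sm and s(1 − m).

Check recovery, including whatever the piston leaves behind. Evidence for dense oligomers rests mainly on one variant, so inspect any remaining deep peak by electron microscopy, and extend the first spin if fibrils persist.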